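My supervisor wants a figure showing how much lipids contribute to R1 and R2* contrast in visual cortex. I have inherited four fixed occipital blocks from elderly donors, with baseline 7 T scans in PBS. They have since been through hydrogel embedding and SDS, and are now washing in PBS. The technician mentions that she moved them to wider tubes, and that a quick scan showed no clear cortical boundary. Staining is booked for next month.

The wider tubes suggest that the blocks have grown. Clearing can stretch each dimension by up to about 1.45 times, which triples the volume, and PBS won't undo it. Protein and any remaining iron are now spread through extra water. If I blamed the missing boundary entirely on lipid extraction, I would probably exaggerate its role. Above all, I need a scan at the original size.

1. I'll check the baseline maps, expecting white to exceed grey by around 1.2 s⁻¹ in R1 and 29 s⁻¹ in R2*.
2. Once the SDS is washed out, I'll acquire full maps in PBS. A vial of the surrounding medium goes into every session.
3. I'll move the blocks into 47.5% 2,2′-thiodiethanol (TDE), wait for size and rates to level off, and map them again while they are unstained. This should reverse the swelling and may bring back part of the boundary.
4. I'll outline grey and white matter at every stage to verify that both end up close to their baseline volumes.
5. With C = R(white) − R(grey), I'll plot 1 − C(after)/C(baseline) for each rate, putting the buffer-matched PBS value beside the volume-matched TDE value.

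As an unvalidated cross-check, I'll calculate [R(tissue) − R(medium)] × V/V(baseline) for each tissue and take the difference again. If corrected PBS and TDE contrasts agree, dilution is a reasonable explanation. Otherwise, I'll suspect the solvent or the model.

My caption can't call either bar a pure lipid fraction. TDE has its own proton signal and changes relaxation, so I'll look at the vial and the echo decay curves. I'll also have adjacent tissue checked for lost iron, which matters most for R2*, and for lingering lipid, since white matter clears last. The recovery is poorly documented, and shrinkage hasn't been separated from solvent effects, so I'll measure it for each rate without presuming its size.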